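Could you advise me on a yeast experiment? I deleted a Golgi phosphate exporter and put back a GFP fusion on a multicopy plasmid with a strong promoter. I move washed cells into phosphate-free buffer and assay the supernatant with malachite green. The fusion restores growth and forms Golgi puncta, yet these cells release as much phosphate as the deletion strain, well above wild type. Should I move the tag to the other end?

Extra phosphate can reach the buffer in two ways. Without the exporter, it apparently stays in the Golgi lumen and is secreted. With excess exporter, a faint fraction can reach the plasma membrane and probably releases phosphate directly, despite normal growth and convincing puncta. Your tag may therefore be fine.

Express the same fusion from its own promoter in two independent deletion transformants, confirm near-normal expression, and repeat the assay beside wild type and the deletion. Normal release means it works. Test the multicopy plasmid separately for gain of function, in wild type against empty vector.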